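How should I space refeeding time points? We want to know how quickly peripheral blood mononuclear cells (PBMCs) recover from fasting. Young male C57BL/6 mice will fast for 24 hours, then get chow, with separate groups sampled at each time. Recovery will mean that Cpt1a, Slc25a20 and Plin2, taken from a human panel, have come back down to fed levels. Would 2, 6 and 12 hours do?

Your schedule times the decay of a signal demonstrated in another species. Such signals don't always transfer, and one that never went up will seem to have recovered immediately.

That could happen here. For unknown reasons, these PPARα targets can behave differently in fasted mouse PBMCs: Cpt1a and Slc25a20 show no clear rise, and Plin2 falls. All three would meet your criterion before the mice had eaten anything.

Follow the SREBP-1 pathway genes Srebf1, Insig1 and Scd1, which should be lowered by the fast. Findings vary among labs, so first compare fed and 24-hour fasted mice, both sampled two hours after lights-on, and check that all three decrease. If they do, define recovery as their climb back to the levels of time-matched fed controls, and try your three intervals in a small pilot before fixing the schedule.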